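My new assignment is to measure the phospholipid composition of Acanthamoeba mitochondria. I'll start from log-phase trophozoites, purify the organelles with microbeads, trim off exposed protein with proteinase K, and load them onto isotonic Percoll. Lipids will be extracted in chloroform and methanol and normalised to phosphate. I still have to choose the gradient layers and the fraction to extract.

The order of operations catches my eye: links get cut first, and buoyancy gets used second. A little protein can tether a lot of low-density material, and a particle freed of that load will settle deeper than it used to.

In this preparation the load is probably membrane from other organelles, exactly the lipid I don't want. If I built the gradient around the untreated position, 25%/35%, I could miss most of the mitochondria and report the lipids of whatever stayed behind as theirs.

So the design must allow for the known behaviour of these organelles: after proteinase K they pass through 35% Percoll intact and stop on 50%. The beads have no bearing on the interface. I'll mix stock Percoll equally with double-strength buffer for a 2 mL bottom layer of 50% in 0.28 M sucrose, then add 2 mL of 35% and 4 mL of 25%. An undigested portion will run alongside. I'll take the 35%/50% band through the tube wall, avoiding the lighter membranes, and compare markers at both interfaces before extracting anything.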